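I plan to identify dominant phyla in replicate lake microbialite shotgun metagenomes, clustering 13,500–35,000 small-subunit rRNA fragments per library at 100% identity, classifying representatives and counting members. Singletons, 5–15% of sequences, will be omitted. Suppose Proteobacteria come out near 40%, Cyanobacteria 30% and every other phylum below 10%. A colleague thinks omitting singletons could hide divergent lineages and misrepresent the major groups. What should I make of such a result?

Discarding singletons is a convention from amplicon sequencing, where reads cover the same stretch of the gene and a unique sequence is often an error. It relies on real organisms yielding identical reads repeatedly. Shotgun fragments start at different positions, so a singleton may be a perfectly good read from a thinly covered lineage. The filter can therefore penalise phyla made up of many rare members, and the colleague is right that divergent lineages could disappear.

The size of that effect is bounded, however, because clusters are counted by membership and 85–95% of sequences are retained. At the worst loss of 15%, Proteobacteria at 40% of retained sequences represent at least 34% of the total, and Cyanobacteria at least 25.5%. Any other phylum starts below 8.5% and would stay below 23.5% even if it owned every singleton. None could displace either leader. Cyanobacteria could overtake Proteobacteria only by receiving an excess of more than half of all singletons, which is unlikely, particularly as Proteobacteria are usually the more diverse group in such communities. Realistically, restoring singletons would move the shares by a few points.

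A second consideration is that some databases place chloroplast sequences within Cyanobacteria, and microbialites often carry diatoms and other algae. Plastids would need to supply over two thirds of that category to bring it below 10%. This is unlikely in a typical cyanobacterial microbialite and is easily checked in the existing assignments.

The result should be read as it stands: Proteobacteria and Cyanobacteria are the dominant phyla, together contributing roughly 70% of the retained rRNA sequences, with Proteobacteria very probably first. Omitting singletons limits claims about richness, rare lineages and the order of minor phyla, but does not undermine that conclusion. Classifying the singletons separately would show the colleague what was left out.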